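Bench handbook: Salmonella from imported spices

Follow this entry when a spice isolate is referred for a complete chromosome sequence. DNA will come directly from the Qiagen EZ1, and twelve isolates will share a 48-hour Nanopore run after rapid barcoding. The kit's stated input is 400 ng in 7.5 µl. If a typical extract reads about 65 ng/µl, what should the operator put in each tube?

1. Quantify by Qubit and double the ng/µl reading. This gives the mass in 2 µl, here 130 ng.
2. Do not pipette enough to reach 400 ng. More than 2 µl of EZ1 eluate inhibits library preparation, according to bench experience rather than a documented comparison.
3. Bead-clean into water only if 2 µl holds well under 125 ng, because about that much unpurified DNA can close a Salmonella chromosome.
4. For these extracts, mix 2 µl with 5.5 µl of water, which keeps the inhibitor low, and barcode.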